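A microbiologist measuring metal export would naturally assume that adding more unlabelled metal flushes a radioactive tracer out of bacteria faster. Near growth-inhibiting concentrations, however, this chase can slow the tracer's loss, possibly by inhibiting the cells or diluting the tracer within them.

Cell biologists likewise treat fed cells given bafilomycin, a blocker used to measure recycling of cell contents, as a resting reference. But the drug raises a signal that initiates recycling, probably through reactive oxygen, so starvation seems to add less than it really does.

Both reagents act on the process they were brought in to reveal.

**Exercise**

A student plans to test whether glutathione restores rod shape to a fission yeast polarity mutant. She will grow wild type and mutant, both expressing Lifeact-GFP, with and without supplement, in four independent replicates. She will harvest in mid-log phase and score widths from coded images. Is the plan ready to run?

**Solution**

Every culture receives an actin-binding probe, and an influence common to all groups cannot be detected by comparing them. Lifeact corresponds to the chase or the blocker, and the unsupplemented mutant to the fed reference. Its direction of error is a fact about this reporter: it can partly correct an actin mutant's shape. Glutathione's effect could therefore read too low, and she might dismiss a true rescue. The evidence is limited, so this is a possibility to check.

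The plan needs untagged strains. A chase can simply be weakened, but no harmless Lifeact level is established here. She should run all four groups with and without the reporter, stain with calcofluor, and calculate untreated minus treated width at the septum for each replicate. If Lifeact alters the baseline or that difference, conclusions should rest on untagged cells. Before accepting a negative there, she should repeat the test with a glutathione-degrading enzyme deleted, including untreated double mutants, since breakdown may also hide an effect.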